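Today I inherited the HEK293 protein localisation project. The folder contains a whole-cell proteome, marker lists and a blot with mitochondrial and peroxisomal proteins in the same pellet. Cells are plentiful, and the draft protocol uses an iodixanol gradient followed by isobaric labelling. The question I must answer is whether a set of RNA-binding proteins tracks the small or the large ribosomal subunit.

The target pair is the ribosomal subunits, which the gradient can distinguish. I would question the draft for peroxisomes versus mitochondria, where gentle lysis and finely stepped pelleting can outperform 8–18% iodixanol, probably through size, despite mixed pellets. That pair is irrelevant here, so the gradient stays. I'll quantify each replicate's fractions in one multiplex, scale profiles to sum to one, and compare my candidates with both subunits. Since iodixanol results vary among laboratories, I'll first confirm that small and large subunit markers separate in a trial run.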